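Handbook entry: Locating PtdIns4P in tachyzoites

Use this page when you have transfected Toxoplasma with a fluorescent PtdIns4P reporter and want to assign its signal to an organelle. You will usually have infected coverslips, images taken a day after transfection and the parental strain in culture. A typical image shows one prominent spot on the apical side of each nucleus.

Most people pick bright cells, confirm normal growth and label the spot "Golgi". However, abundant tight-binding probes such as P4M can create that spot, clustering small vesicles of dense granule cargo while growth stays normal.

1. Stain GRA3 in transfected and probe-free parasites, because cargo reveals what the probe changed.
2. Score clustering in the GRA3 channel alone, since both groups share it. Excess clusters are probe-induced.
3. Map with GOLPH3 or dim cells, because weaker binding and lower expression disturb less.
4. Keep only brightness ranges with control-like granules, since even GOLPH3 occasionally induces clusters.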